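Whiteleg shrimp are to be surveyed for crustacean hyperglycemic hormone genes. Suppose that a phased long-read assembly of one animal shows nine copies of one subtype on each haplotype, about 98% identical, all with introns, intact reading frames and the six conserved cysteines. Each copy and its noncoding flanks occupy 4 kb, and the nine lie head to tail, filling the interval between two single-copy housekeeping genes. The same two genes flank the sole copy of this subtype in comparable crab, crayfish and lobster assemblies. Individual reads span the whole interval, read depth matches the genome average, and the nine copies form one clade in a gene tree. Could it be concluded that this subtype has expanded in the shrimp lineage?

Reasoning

With copies that are 98% identical, the first thing to consider is whether the assembler has counted alleles as separate genes or repeated a segment by mistake. Nine units of 4 kb make an array of about 36 kb, and you have individual reads crossing that whole interval, so the count is visible on single DNA molecules. Both haplotypes carry nine, and depth agrees. Had one real copy been inflated to nine, its reads would be spread at about a ninth of the average coverage.

The copies might instead be real but merely gene debris. Retrocopies would normally lack introns, and decayed duplicates would tend to accumulate stops, frameshifts or lost cysteines. Yours show none of these features, and their head-to-tail arrangement is what unequal crossing over produces. Whether all nine are expressed is a separate question that a claim about copy number does not depend on.

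Nor is it likely that you are comparing different loci, or that the other species only seem to have fewer copies through poor assembly. The same two single-copy genes bracket the subtype in comparable crab, crayfish and lobster assemblies, so you are counting within the corresponding interval each time.

That leaves the direction of change. Crabs, crayfish and lobsters are more closely related to one another than to whiteleg shrimp, so an ancient array could have shrunk once in their ancestor, while gene conversion kept the shrimp copies alike. But that history needs an earlier expansion, a collapse to exactly one copy and continued homogenization in shrimp. Duplication on the shrimp branch alone explains the counts, the similarity and the single clade together. Gene conversion could make the copies look younger than they are, but you are not proposing a date.

You can conclude, with high confidence, that this subtype has expanded by tandem duplication in the lineage leading to whiteleg shrimp.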